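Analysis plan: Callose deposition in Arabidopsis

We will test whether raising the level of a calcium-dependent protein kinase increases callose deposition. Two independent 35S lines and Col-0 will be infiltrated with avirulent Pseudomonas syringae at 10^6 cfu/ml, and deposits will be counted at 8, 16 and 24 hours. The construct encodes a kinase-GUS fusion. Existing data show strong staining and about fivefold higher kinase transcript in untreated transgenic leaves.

The customary analysis would label these lines overexpressors from the untreated data, which may overstate or understate their advantage during infection. Output from 35S can decrease, remain stable or increase within a day of infiltration, and native gene induction can eliminate a fivefold transcript difference. Evidence for a decrease is limited, and disagreement among laboratories is unexplained, so we will determine the direction and size of any change ourselves.

1. Sampling. We will harvest infiltrated leaves at all three times, dividing the tissue between callose and expression assays. The 8-hour samples will not be presumed unaffected. Every genotype will have an untreated baseline and time-matched mocks. Any claim about distant leaves will require separate samples.

2. Measurement. We will quantify both transcript and protein, since synthesis and turnover may each change. Primers and antibody must recognise native and transgenic products. References must be shown to be stable during infection, and no 35S reporter will serve as one.

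3. Primary ratio. For each line and time, overexpression equals the infected transgenic level divided by the infected Col-0 level. This ratio, reported with its confidence interval, will govern how we interpret the callose counts.

4. Supporting ratio. Retention equals the infected transgenic level divided by the mock transgenic level. It will help distinguish falling expression in a line from rising expression in Col-0.

5. Histochemistry. Midvein, secondary veins and mesophyll will each receive a GUS score from 0 to 4. Treatments will be compared only within a tissue, because cell density and vacuole size affect intensity. Fluorometry will confirm the scores, as saturated staining can conceal a drop.

6. Interpretation. We will claim overexpression only where and when it is verified. If callose is unchanged and excess protein is absent, that comparison will be reported as inconclusive about the effect of extra kinase.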